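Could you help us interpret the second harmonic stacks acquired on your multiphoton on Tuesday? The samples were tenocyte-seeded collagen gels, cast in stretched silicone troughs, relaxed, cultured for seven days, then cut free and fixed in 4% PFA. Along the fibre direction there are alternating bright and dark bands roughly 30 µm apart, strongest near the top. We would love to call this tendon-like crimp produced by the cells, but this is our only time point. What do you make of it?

I would call this periodic banding consistent with crimp, but would not yet credit the cells. Going by your description, without having examined the stacks, mechanical buckling is more likely. These are the candidates, in order:

1. The gel buckled when the trough was relaxed, which fits bands strongest near the free surface. They would be present on day 0, even without cells. Check when you relaxed it, since set collagen buckles where partly liquid collagen would align.
2. The fibres recoiled when you cut the gel free and released cell-generated tension. Gels fixed while anchored would lack the bands.
3. The tenocytes built crimp during culture. It would develop over time, require cells, and probably be visible in gels fixed in place.

In the existing stacks, trace fibres across several bands and reslice vertically along the fibre axis. Second harmonic intensity depends on fibre angle to the polarization and on tilt out of the image plane, so one wave can produce two bright bands, making the true period possibly 60 µm. Waves that follow surface ridges and fade with depth favour buckling. Reimaging a fixed gel with rotated polarization should shift the bands if they reflect in-plane waviness.

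Next time, fix seeded and cell-free gels in their troughs as soon as they are relaxed and set, and on day 7, about three per condition. Add a seeded day 7 set cut before fixation, and image everything at the same orientation. If day 0 gels are banded, relax the troughs as fibrils first appear, about five minutes after casting at room temperature, so that the cells start with straight fibres.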